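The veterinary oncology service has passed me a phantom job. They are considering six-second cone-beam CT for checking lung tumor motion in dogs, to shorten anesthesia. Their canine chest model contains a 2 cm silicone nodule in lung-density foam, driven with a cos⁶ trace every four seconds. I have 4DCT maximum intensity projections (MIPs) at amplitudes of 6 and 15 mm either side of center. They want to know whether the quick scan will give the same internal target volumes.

My first instinct is yes, since it captures a breath and a half. But what matters is how many projection angles see each position. The nodule mostly waits at exhale, and on a long excursion the remainder becomes streaks too faint to contour.

I'll work out the sizes first. The nodule is V = πd³/6 = 4.2 cc. Adding πd²A/2 for amplitude A gives swept volumes of 8.0 and 13.6 cc.

The 6 mm setting should match its MIP, as should anything up to 10 mm. By 15 mm, though, I should expect an abrupt fall to about 1.2V, or 5 cc, with well over half the envelope missing. The deeper breath could actually give the smaller contour, and the vets could mistake that for reduced motion.

I'll segment at −600 HU, erase artifacts in a fixed lung window, align on the stationary chest and compare against both the MIP and a 60-second scan. Any amplitude between 10 and 15 mm gets measured directly.

This expectation comes from periodic phantom motion on a single scanner model, so I can't promise the same boundary in living dogs.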